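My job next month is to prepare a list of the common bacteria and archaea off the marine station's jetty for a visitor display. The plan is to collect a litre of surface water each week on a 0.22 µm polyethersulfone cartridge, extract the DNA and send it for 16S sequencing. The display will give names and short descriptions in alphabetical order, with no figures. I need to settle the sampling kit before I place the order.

Does it matter what the cartridge misses? About a tenth of coastal heterotrophic prokaryotes go through it, leaving small-celled groups underrepresented. If I were reporting percentages or looking for rare taxa, I would also collect the filtrate's cells on a 0.1 µm filter and weight the two fractions by cell counts.

But the display only names common organisms. Most sequences belong to taxa found on both sides of the membrane, so passage mainly shifts proportions, and the common names will be in my extracts. I'll order the usual cartridges and sequence those alone.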